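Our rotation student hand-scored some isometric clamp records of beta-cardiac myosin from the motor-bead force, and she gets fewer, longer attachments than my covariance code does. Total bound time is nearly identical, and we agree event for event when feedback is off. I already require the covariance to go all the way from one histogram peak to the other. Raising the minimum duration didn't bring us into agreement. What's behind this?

Most likely your code is splitting attachments. Under feedback, covariance can reach the unbound peak for a few milliseconds while myosin stays bound, possibly because a conformational change moves both beads together. These gaps cost little bound time, and a minimum attachment duration discards fragments without rejoining them. Alternatively, she is merging quick rebindings that occur before the loop unloads the motor bead.

Overlay both bead signals and the feedback command at twenty disputed gaps:

- If force holds and fast fluctuations stay suppressed, the split is false. Before applying your duration cutoff or measuring forces, bridge gaps that both last less than two covariance windows and show no return of motor-bead force to baseline. That limit is a working rule, so vary it and compare fits.
- If force heads toward baseline and free dumbbell fluctuations return, keep your code's split.

Use undisputed detachments as your reference, especially near zero load, where force can't decide. If it remains ambiguous, recompute covariance after high-pass filtering above the loop bandwidth.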